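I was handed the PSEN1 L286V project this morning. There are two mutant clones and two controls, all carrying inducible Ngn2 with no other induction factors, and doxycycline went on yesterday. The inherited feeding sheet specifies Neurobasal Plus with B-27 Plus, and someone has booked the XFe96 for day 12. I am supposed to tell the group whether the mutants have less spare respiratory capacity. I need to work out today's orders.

I must get B-27 minus antioxidants here by day 5 and switch all four clones to it, at 2%, as my primary condition. Following the sheet could cushion the mutants against oxidative stress enough to make them look normal.

The Neurobasal Plus also needs 1% CultureOne, 1% GlutaMAX, BDNF and GDNF at 20 ng/mL each, 200 µM ascorbic acid, 300 µM dibutyryl-cAMP and 0.5 µg/mL laminin-511 E8. Ascorbate stays, so I won't label the bottle antioxidant-free. I'll feed every third day.

I also need a second booking, on day 20. Day 12 might suffice with miR-9/9* and miR-124, but our construct lacks them, so overlapping traces that early would settle nothing. My readout will be maximal over basal respiration, each corrected for the rate remaining after rotenone and antimycin A.

Other groups have had mixed outcomes, so I'll check for masking myself with matched complete B-27 wells. I'll compare nuclear counts and maturation markers too. If the controls start deteriorating, every clone gets the same shorter withdrawal.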